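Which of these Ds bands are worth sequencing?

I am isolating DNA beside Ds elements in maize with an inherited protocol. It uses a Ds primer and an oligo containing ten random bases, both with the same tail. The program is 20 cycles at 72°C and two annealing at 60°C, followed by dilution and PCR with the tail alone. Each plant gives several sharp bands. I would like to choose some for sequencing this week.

The telling detail is that only two cycles anneal at 60°C. Given that, expect all the sharp bands to be Ds junctions.

It is tempting to count the random oligo's possible sites in maize, note that the tail amplifies anything tagged twice, and write the gel off. That count ignores efficiency. Ten random positions make about a million variants, so a 0.5 µM pool contains only 0.5 pM of each. Even allowing for partial matches, priming is probably rare. Your flanks, already copied during the hot cycles, need it to happen once. Background needs it to happen in both cool cycles.

Before picking, repeat the first round in three tubes, containing the Ds primer, the random oligo or both, and reamplify each. Faint haze in the controls is fine. Bands with the random oligo alone call for a single cool cycle, whereas Ds-only bands suggest inverted copies or mispriming.

If the controls pass, clone whichever bands interest you. Validation covers just one transposon family, so look in each read for the remaining Ds end between primer and flank.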